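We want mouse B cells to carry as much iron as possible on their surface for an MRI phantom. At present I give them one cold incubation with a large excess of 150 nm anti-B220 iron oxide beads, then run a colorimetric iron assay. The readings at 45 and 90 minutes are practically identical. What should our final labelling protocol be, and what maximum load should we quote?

Replace the used beads with fresh ones, and keep doing so until iron per cell stops climbing. A single exposure can stall at half the attainable load or less. The likely reason is that only a small share of the beads bind readily, and extra time cannot restore them.

For each million cells in 100 µL of cold PBS with BSA, add 70,000–200,000 beads per cell. Hold at 4°C for 30 minutes, mixing gently at 10-minute intervals. Centrifuge for 10 minutes at 300 × g, remove the supernatant, and resuspend with new beads. Carry parallel samples through one to five cycles, wash twice, and assay against bead standards containing cells. Quote the load where the gains end, and adopt the fewest cycles that reach it.

Put B220-negative cells through every cycle to reveal accumulating nonspecific iron. Support for this procedure is narrow and comes from human cells, so compare it with one incubation of equal total dose and duration. If new beads bring no gain, keep your present protocol.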